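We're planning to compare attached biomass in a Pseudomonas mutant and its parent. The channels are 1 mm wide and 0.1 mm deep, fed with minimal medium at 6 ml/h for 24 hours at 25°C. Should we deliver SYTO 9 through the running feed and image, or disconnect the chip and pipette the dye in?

Use of an image to infer attachment always makes me pause, because things merely lying near a structure get counted with it. In slow flow cells, settled bacteria can make a badly defective mutant seem only partly impaired, so those channels need a faster flush before imaging.

That error requires flow weak enough for unattached cells to linger. Your wall shear, 6μQ/(wh²), comes to about 1 Pa, roughly a thousand times that in a typical gentle flow cell. Anything staying on your glass is already holding on.

So stain through the running feed, which also avoids uneven pipetting and air bubbles. Keep both strains at 6 ml/h, image matching positions, and compare biomass as usual, with no added flush.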